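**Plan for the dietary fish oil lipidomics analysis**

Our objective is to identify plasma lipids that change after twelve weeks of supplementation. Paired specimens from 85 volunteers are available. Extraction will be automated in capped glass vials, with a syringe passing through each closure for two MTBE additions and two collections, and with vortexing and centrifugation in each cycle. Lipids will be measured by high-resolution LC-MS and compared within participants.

Solvent will splash onto a repeatedly punctured closure in this workflow, which rarely happens in routine injection. A conventional septum's PTFE film would crack, exposing silicone to MTBE and releasing polysiloxanes that can interfere with ionization and fragmentation of lipids.

We therefore specify elastomer-free PTFE discs, for an anticipated reduction in these peaks on the order of a hundredfold. They will be paired with a style 5 needle, which is conical with a side port, because blunt needles can cut cores that obstruct the syringe. To accommodate the lack of resealing, specimens will receive labeled standards before extraction, remain at about 4°C while queued, and be extracted promptly.

Since the reduction may depend on the platform, procedural blanks with each closure type will complete all punctures and mixing steps before any specimen is run. We will compare their polysiloxane ions, recognized by 74.019 Da spacing, examine vials for debris and leakage, and assess evaporation by weighing over the maximum queue time. Recovery, linearity, precision, and carryover will then be validated.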